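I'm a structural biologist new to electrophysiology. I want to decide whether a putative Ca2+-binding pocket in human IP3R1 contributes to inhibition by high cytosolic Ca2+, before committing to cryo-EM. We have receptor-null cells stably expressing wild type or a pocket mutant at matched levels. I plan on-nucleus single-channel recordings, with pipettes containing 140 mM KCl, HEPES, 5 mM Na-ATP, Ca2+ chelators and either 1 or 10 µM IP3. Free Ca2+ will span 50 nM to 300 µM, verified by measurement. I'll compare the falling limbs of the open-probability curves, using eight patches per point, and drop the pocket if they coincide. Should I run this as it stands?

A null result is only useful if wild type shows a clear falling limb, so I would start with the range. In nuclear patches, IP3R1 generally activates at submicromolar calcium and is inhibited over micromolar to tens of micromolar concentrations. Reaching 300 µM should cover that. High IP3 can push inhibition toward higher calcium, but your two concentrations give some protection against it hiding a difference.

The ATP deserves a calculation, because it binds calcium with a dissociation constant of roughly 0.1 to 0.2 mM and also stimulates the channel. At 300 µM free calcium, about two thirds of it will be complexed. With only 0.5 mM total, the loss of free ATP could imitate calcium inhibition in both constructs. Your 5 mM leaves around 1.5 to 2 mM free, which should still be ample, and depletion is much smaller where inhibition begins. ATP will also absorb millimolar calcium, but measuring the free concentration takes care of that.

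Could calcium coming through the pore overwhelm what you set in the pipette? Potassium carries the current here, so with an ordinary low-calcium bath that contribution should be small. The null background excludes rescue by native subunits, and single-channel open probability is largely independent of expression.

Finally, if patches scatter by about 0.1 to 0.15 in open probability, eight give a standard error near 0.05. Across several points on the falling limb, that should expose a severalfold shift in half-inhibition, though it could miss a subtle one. But would a real shift survive in this solution? I treated ample ATP as reassuring, which assumes that the pocket matters equally however hard the channel is driven. Cytosolic ATP is mostly bound to magnesium, and your pipette has none, so its free ATP is far above physiological. Since ATP tunes the receptor's calcium sensitivity, saturating it could make a mutant with weakened inhibition close just like wild type. Both IP3 series would share that blind spot.

I would therefore change the plan. On the limited experimental evidence available, ATP acts half-maximally near 150 µM, so make the main comparison at 100 µM Na-ATP, without magnesium, with 1 µM IP3. Keep 5 mM as a second condition. Remeasure free calcium in the new solutions, and concentrate patches on the wild-type falling limb, from 10 to 300 µM or higher if needed.

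If the mutant stays more active there at low ATP, the pocket contributes. Coincident curves at 5 mM alone cannot justify dropping it.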